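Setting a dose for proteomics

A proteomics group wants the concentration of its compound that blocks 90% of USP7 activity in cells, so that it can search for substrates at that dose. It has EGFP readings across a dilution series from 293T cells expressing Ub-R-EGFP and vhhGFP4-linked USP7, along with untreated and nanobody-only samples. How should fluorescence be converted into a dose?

Approximate fluorescence as F = B + C(1 − i), where B is signal without catalysis, C is the catalytic contribution and i is fractional inhibition. Untreated active enzyme gives B + C, and a dead fusion gives B. Therefore, i = (F_active − F)/(F_active − F_dead).

Tight tethering alone protects the reporter almost fully, so B exceeds the nanobody-only reading and the denominator nearly vanishes. Restore it by weakening vhhGFP4 with R35Q, which lowers B while preserving recruitment. Remeasure both fusions at matched expression, repeat the titration, and take i = 0.9 as an approximate dose.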